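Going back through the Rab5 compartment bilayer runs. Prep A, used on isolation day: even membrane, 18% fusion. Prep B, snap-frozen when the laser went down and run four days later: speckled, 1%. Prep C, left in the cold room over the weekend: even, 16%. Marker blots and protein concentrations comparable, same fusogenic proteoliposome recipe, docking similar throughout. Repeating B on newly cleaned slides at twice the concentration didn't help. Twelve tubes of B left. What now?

Freezing is my best bet for what went wrong with B, so I'll make a fresh prep and keep it at 4 °C. Thawed endosomes can form uneven bilayers that dock normally but barely fuse, possibly because they no longer spread properly. C survived a weekend in the cold room, which argues against a short delay being the problem, and clean slides and double the concentration didn't rescue B. B is only one prep, though, and could have been bad from the start.

To settle it, I'll split the next isolation. One part gets imaged that day, most stays at 4 °C, and a small portion is snap-frozen exactly as B was. If I need to bank preps, I'll freeze another with about 250 mM sucrose or trehalose, if B's buffer lacked it, though that may not protect it. I'll run the stored samples together on day four with one proteoliposome batch, checking uniformity, photobleaching recovery and fusion. If only the frozen material fails, that's the answer.

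Salvage is a long shot, but I can try one tube of B with brief, cold bath sonication and a low-speed spin to clear aggregates. Even if that works, I won't pool its numbers with A and C. The other eleven can go to blots or lipid analysis.

If the laser goes down again, the prep goes in the cold room, where it should last up to about two weeks with a modest loss of fusion. I'll confirm that for my proteoliposomes by checking appearance and control fusion each session, and compare conditions only within the same day and prep.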